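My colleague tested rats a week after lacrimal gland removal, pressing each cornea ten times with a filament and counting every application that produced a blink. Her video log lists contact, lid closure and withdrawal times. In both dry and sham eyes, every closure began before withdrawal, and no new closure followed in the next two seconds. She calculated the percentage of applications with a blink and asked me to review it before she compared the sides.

Her calculation is appropriate. Counting every blink misleads when eyes also blink just after the filament lifts, because those release blinks can make a weakened pressure response look like hypersensitivity. Her log shows that all closures began with the filament still on the cornea, in both sets of eyes. Her total is therefore already the pressure response. She should keep 100 × applications with a blink / valid applications as each eye's score and go ahead with the paired comparison of dry and sham sides.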